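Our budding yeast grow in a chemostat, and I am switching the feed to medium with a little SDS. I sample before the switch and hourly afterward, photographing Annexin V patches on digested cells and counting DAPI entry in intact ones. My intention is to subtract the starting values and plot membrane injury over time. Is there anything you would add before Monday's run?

Add Calcofluor white to every Annexin sample. Uninjured yeast show phosphatidylserine at bud scars, and the share of scarred cells may drift, making your starting baseline unreliable. At each hour, plot the fraction of cells with patches off the ring-shaped scars, including patches on chitin dots, which indicate wounds. This background is only lightly studied, so confirm it before switching feeds.

Also expect DAPI to overlook most injuries, apparently because calcium drives prompt repair. Incubate intact aliquots in dye for 15 minutes with and without 20 mM EGTA, including pre-switch aliquots. A jump needing both detergent and chelator points to transient holes.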